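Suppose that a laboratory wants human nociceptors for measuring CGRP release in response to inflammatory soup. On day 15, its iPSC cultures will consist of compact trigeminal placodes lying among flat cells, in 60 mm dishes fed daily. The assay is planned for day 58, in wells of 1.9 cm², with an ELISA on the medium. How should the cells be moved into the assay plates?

The wanted cells have been developing beside another population, and the transfer will decide whether that association continues. Immature cells often depend on their neighbours for instructions. A step that leaves those neighbours behind can therefore change what the remaining cells become, even if they look healthy.

Here it is tempting to pick the placodes, since they supply the neurons. Picked placodes, however, lose their early CGRP and mature into non-peptidergic nociceptors. The laboratory would spend six weeks growing neurons unsuited to its assay. The flat cells probably provide a signal that sustains peptidergic fate, although it has not been identified.

Transfer both populations, because whole cultures yield neurons that release CGRP when stimulated. Lift everything with Accutase and dissociate gently to single cells, following the digestion under the microscope. Resuspend in medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Seed on Matrigel at 200,000 cells/cm², counting flat and placodal cells alike, which comes to 380,000 per well.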